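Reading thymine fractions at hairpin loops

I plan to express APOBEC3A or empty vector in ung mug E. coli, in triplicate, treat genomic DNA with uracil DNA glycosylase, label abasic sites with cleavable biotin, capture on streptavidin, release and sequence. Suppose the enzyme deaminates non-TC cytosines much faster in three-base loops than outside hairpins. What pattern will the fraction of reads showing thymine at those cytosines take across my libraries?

Let's follow one deaminated cytosine. Without Ung and Mug, the uracil persists in the genome. We then excise it and tag the abasic site, so the captured strand carries a noninstructional lesion with a small remnant of the linker. Will that still read as thymine? A polymerase that stalls loses the molecule, but one that bypasses an abasic site usually inserts adenine, giving us T. Any uracil already replicated in the cell also leaves a true C-to-T mutation. To erase the pattern, we would need almost no bypass and very few fixed mutations. That is unlikely with a bypass-tolerant enzyme such as Taq, although a stringent proofreading enzyme could weaken the signal considerably. Copies of the undamaged complementary strand, and fragments captured through a uracil elsewhere, will dilute it with C.

Could hairpins look positive without APOBEC3A? Spontaneous deamination favours unpaired bases, existing abasic sites take up the label, and structured DNA can amplify unevenly. But capture bias mostly changes coverage, whereas we are scoring base identity. These effects also act on the empty-vector libraries, which have the same sequences and handling. To mislead us, they would have to rival the enzyme's activity and appear selectively in the expressing cultures, which is implausible given the strong preference we are assuming.

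So we should expect the thymine fraction at non-TC cytosines in three-base loops to be clearly higher in all three APOBEC3A libraries than in the empty-vector libraries. Non-TC cytosines outside hairpins should stay near background, and the vector libraries should be low and roughly flat across both classes. Most reads at most sites will still show C, so we should pool sites by class, counting G-to-A for the opposite strand, and expect the strongest signal with stable stems and the cytosine at the loop's 3′ end. The fractions give us a ranking of preference, since capture and bypass distort absolute deamination rates.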